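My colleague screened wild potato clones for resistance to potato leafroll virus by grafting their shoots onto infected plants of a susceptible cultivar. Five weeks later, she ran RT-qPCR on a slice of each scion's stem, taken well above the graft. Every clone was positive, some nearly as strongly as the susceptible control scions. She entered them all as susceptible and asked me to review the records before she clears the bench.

These calls are premature. The infected stock may be feeding virus into the stems, so even strong signals far above the graft need not show multiplication there.

She should test leaves repeatedly, graft shoot tips onto healthy susceptible plants and test those plants' foliage, then cut back and test regrowth. Only reproducible leaf infection or control-like transmission warrants discarding a clone. Clones that stay negative while susceptible controls turn positive should be kept.

This caution comes from limited citrus work, and those tests will show whether it applies to potato.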